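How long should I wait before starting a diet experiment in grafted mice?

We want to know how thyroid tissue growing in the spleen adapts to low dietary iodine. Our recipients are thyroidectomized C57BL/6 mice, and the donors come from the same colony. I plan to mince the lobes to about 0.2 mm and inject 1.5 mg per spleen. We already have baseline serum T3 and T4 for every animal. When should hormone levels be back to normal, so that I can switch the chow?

Allow about four weeks, but cut larger pieces, or you may have no graft left to study. Fragments of 0.2 mm tend to disappear within that month. Fine mincing shortens the path for oxygen, but the spleen restores blood supply in about two days. Damage to follicles and capillaries at the cut surfaces probably matters more.

Trim the pieces to 0.7 mm, since anything larger risks bleeding. Suspend your 1.5 mg in 75–100 µL of 0.75% hyaluronic acid and inject through a 20G needle. Its bore is roughly 0.6 mm, but soft tissue squeezes through without further trimming. If pilot animals bleed, use 0.5 mm pieces and a 23G needle.

Confirm normal T3 and T4 before changing the chow. In a few separate mice, look for a hormone fall after splenectomy to establish that the graft is the source.

The evidence on size is thin and results differ between labs, so section pilot spleens at four weeks and check for intact follicles containing colloid before committing your cohort.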